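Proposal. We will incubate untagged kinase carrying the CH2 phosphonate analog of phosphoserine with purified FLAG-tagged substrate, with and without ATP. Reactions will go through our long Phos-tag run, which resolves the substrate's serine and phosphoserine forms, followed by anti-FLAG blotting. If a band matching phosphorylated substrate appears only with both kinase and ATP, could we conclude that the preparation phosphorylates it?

Review. Phosphate already on the substrate is no worry, as the no-ATP lane would reveal it. A mimic is, however, entering a separation timed for the real modification, and may behave quite differently there. Protein bearing this analog can run unexpectedly high and smear during long runs, so that incorporation is underestimated.

That error requires the analog-bearing protein to be the one measured. Here it is the untagged kinase, which the antibody doesn't detect. It may well smear without changing your answer. The visible bands are ordinary serine and phosphoserine forms, for which the run was designed. Keep the long run and score the shifted FLAG band as usual. That result would support your conclusion.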